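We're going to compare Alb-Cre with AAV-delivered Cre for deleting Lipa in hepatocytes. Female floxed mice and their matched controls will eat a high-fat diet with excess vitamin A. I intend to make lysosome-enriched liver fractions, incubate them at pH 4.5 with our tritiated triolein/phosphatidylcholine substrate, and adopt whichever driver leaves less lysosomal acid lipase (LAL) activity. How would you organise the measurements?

A quick reading could reject two perfectly good drivers. On your diet, hepatocyte-specific knockouts can match wild type when phosphatidylcholine (PC) is the only emulsifier, even though you would expect a drop of about 40% on chow.

The key change is to add phosphatidylinositol (PI), a negatively charged lipid that favours LAL over the other acid lipase activity present.

Make two emulsions of 300 µM triolein with 10 µCi/ml tracer, one with 45 µM PC/PI at 3:1 molar and one with 45 µM PC. Sonicate the dried lipids into 100 mM sodium acetate, pH 4.5, and add 5% fatty-acid-free albumin. Incubate 100 µl with 50 µg protein in another 100 µl for an hour at 37 °C, then extract and count the fatty acid.

Test every group with and without 20 µM Lalistat 2, since LAL contributes to control activity even on PC. Blot for lysosomal markers too, as knockout fractions are less enriched.

If neither emulsion separates deleted mice from controls, verify genotype and substrate. If PI widens the separation, rank the drivers on PC/PI, each against its own controls.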